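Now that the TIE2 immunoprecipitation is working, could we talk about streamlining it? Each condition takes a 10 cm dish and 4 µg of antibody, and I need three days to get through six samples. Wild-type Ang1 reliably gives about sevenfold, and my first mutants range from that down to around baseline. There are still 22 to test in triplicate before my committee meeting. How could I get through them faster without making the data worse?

I'd move to a phospho-TIE2 sandwich ELISA, which captures TIE2 and detects phosphotyrosine just as your IP does. Your 66 samples would take at least 33 days by IP, before controls, whereas plates should take about two weeks including validation. A commercial antibody pair is the quickest start.

1. Validate it against the IP by splitting lysates from vehicle, wild type, an intermediate mutant and one near baseline. Go ahead if the ranking agrees and wild type retains a comfortable window, ideally fourfold or more.

2. Use a lysate dilution series to find the linear range and smallest workable culture. Start with confluent 12-well plates and about 120 µL of lysis buffer with fresh vanadate, moving to 6-well plates if the signal is low. Keep your current starvation and stimulation conditions.

3. Test every mutant at two concentrations, one near the wild-type EC50 and one near saturation, to help separate reduced potency from a reduced maximum.

4. Run the whole panel on three separate days, freezing lysates in single-use aliquots. With duplicate ELISA wells, allow about two plates per run. Put vehicle, wild type and a pooled reference lysate on each, load equal protein, and report the percentage of the wild-type increase over vehicle.

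5. Confirm three or four informative mutants by IP, with total TIE2, for your committee figure.

For mutants near baseline, blot the same lysates for phospho-AKT, including serine/threonine phosphatase inhibitors at lysis. Its amplification helps distinguish weak from inactive. Direct phospho-AKT blots are also the cheapest screen if you can't get the ELISA, although saturation can make intermediate mutants look normal.

A weak mutant may activate only a little TIE2 at cell-cell junctions, which both IP and ELISA dilute toward baseline. Before calling one inactive, stimulate confluent cells for an hour, co-stain phospho-TIE2 (Tyr992) and total TIE2, and compare their junctional ratio with vehicle and wild type across three experiments. Sensitivity is uncertain without TIE2 overexpression, so check your controls first. If time is short, report "no increase detected in lysates."

If you need to stay with IP, try 60 mm dishes, 1 to 2 µg of antibody and magnetic beads, and process 12 to 24 frozen lysates together.

Whichever route you take, run the mutant proteins on a nonreducing gel first. Ang1 activity depends on oligomerization, so an assembly defect can easily pass for a binding-site defect.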